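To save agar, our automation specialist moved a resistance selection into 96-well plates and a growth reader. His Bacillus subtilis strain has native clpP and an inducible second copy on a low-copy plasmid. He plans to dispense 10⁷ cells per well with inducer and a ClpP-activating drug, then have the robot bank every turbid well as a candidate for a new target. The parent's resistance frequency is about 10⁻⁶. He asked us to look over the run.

The usual calculation multiplies the mutation frequencies of the copies and predicts clear wells, but it overlooks that their products assemble together. Subunits from one assembly-defective allele can trap normal ClpP, wherever it is encoded. The drug also induces the chromosomal promoter, which may outproduce the plasmid. Resistance could thus remain as frequent as in the parent.

For N cells dispensed at mutant frequency f, the chance that a well receives a mutant is about 1 − exp(−Nf). His settings could put roughly ten mutants in each well, turning nearly the whole plate turbid.

He should pilot 10⁵ cells per well, where the parental frequency predicts growth in about one well in ten. Several independent cultures, with the parent alongside, will show whether the plasmid helps. That check matters because the evidence is sparse and plasmid output varies.

He should also quantify ClpP in both strains under every combination of drug and inducer. After streaking out positive wells, he should measure MICs and sequence the chromosomal and plasmid genes separately, including promoters. The highest resistance should provisionally be attributed to the source expressed most during exposure. If the frequency has not dropped, he should redesign before running the robot.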